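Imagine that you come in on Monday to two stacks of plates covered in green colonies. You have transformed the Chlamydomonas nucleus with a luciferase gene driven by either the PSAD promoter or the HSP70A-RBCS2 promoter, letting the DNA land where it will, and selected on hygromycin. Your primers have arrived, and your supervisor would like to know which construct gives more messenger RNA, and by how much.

Find out which colonies glow before you extract any RNA. You will be tempted to scrape everything together to average over insertion sites, but the share that express can be anywhere from under 5% to about 80%. At the low end, silent cells probably dilute your transcript until RT-qPCR reads mainly background. Two constructs can then look equal even while luciferase tells them apart, and scraping more plates won't rescue you.

So pick about 160 colonies per construct, at random, into 200 µL of TAP in 96-well plates. After three days, read luciferase, subtract the untransformed parent's signal, and divide by chlorophyll fluorescence, exciting at 440 nm and reading at 680 nm. Write down the fraction above background.

If most express in both sets, you may simply pool. If it's around a third or fewer, take the top five from each. You need about 5/f colonies to find five positives, where f is that fraction, and if one construct falls short, you enlarge both screens equally.

Grow your chosen clones separately and test them again, because expression can vanish quickly. Then pool equal cell numbers and make DNase-treated RNA. That is one biological sample, so replicate the transformation. Transgene Cq minus reference Cq gives ΔCq. Subtract the ΔCq of your control, say PSAD, to get ΔΔCq, and your fold change is 2^(−ΔΔCq).

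Meanwhile, scrape together each construct's leftover colonies, grow them overnight, and read luciferase. Your supervisor gets three things: that unselected activity, the fraction expressing, and the fold change among top expressers. The last is no population average, and it overlooks clones making RNA without working protein.

I should add that the evidence here is narrow and labs have had mixed results, so treat 160 and five as starting points. See for yourselves whether amplification clears the parental and no-reverse-transcriptase controls, and whether brighter cultures contain more transcript.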